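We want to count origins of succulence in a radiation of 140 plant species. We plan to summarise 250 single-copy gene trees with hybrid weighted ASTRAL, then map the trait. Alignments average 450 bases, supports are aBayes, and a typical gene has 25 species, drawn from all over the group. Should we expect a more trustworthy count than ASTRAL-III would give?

Each of your inputs covers only a small part of what you want to reconstruct. A method that leads on well-filled data need not lead on mostly empty data, so its reputation is a guide only within the range where it was earned.

With 25 of 140 species per gene, you have 82% missing, in a scattered pattern. Your intended program could give the less accurate tree, and a misplaced succulent lineage could turn one origin into two, or merge two into one.

Hybrid weighted ASTRAL beats ASTRAL-III with 20–60% of species randomly missing, but the advantage can reverse at 80%. That boundary rests on narrow simulation evidence, and nobody knows the cause. The programs also search differently, so the weights may not be to blame.

Run Asteroid and unweighted ASTER alongside ASTRAL-III. Asteroid is usually the most accurate of those three, though its standing against weighted methods is untested. Supply the original gene trees, since adding supports can arbitrarily resolve polytomies among identical sequences. If closer inspection shows that your genes are actually confined to clades, add support-weighted ASTRID to the comparison, since it leads in that pattern up to about 46% missing, though it is untested beyond that. Otherwise, map succulence on all three trees, report the range of counts, and flag every origin that depends on a clade they dispute.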